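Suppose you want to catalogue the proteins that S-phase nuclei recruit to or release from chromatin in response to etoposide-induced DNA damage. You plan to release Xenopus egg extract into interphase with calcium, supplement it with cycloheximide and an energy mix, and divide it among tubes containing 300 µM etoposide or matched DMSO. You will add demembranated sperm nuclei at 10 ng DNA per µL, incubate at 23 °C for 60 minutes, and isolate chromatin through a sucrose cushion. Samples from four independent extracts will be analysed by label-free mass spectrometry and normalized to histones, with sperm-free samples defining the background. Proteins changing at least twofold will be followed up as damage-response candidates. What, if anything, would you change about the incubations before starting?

Sperm at 10 ng DNA per µL gives about 3,000 nuclei per µL, which a good extract can replicate. Those nuclei start as compact chromatin without envelopes. Decondensation, licensing, envelope assembly and import take roughly 30 minutes, and replication then needs another 30 to 60. Controls harvested at 60 minutes should therefore be in S phase.

Etoposide, however, is present from the start. At 300 µM it should begin trapping abundant topoisomerase II within minutes, well before any origin fires. That risks disturbing chromatin remodelling and nuclear assembly, though results on this differ between labs, and the resulting checkpoint signalling should suppress initiation. Treated nuclei could reach harvest having barely entered S phase.

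If controls carry even three times as many forks, PCNA, polymerases and GINS would pass the twofold cutoff as apparently released proteins, although they had never loaded. Retained MCM complexes could look recruited, and any import delay would shift many other proteins. Histone normalization corrects for chromatin recovery, while four extracts would simply reproduce this difference in stage.

Cycloheximide is appropriate because it prevents cyclin synthesis and mitotic entry, while replication uses stored proteins. Matched DMSO covers the solvent, and sperm-free samples cover sedimenting background. Lowering the dose would weaken the damage without correcting its timing. By contrast, twenty minutes of exposure after forks are established should allow both trapping and recruitment. Later origins would still be inhibited, but that would be a real response of S-phase nuclei.

I would assemble nuclei in one drug-free reaction per extract, split it into etoposide and DMSO in early S phase, at about 40 minutes, and harvest both 20 minutes later. Because extracts vary in speed, I would set the split time with a pilot aliquot of each, looking for rounded nuclei beginning to incorporate fluorescent dUTP. I am confident that delayed addition better answers the question, though less sure how large the original distortion would be.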